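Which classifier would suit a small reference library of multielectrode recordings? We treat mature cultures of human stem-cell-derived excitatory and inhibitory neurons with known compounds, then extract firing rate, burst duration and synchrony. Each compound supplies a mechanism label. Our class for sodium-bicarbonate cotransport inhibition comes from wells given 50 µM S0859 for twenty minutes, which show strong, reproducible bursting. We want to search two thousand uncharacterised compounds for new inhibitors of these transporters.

Regularised logistic regression is a reasonable start, but validate that label before training anything. S0859 at 50 µM can silence postsynaptic GABA-A responses within minutes while leaving glutamatergic currents working. In a mature mixed network, that should promote bursting. Your classifier could learn disinhibition and return GABA-A antagonists as transporter hits. Cross-validation would not warn you, because the held-out wells carry the same label.

The evidence for the block is narrow, so check it in your human cells as follows.

1. Patch cultures of screening age and deliver focal 30 µM isoguvacine before, during and after your twenty-minute treatment. Keep tetrodotoxin present so that changes in network firing cannot masquerade as changes in receptor function.

2. Use whole-cell recording with known chloride and heavily buffered pH, and sample several holding potentials. Fit I = g(V − E_GABA). Receptor block lowers g, whereas a disturbed anion gradient chiefly changes E_GABA. Compare the fractional loss, 1 − g_drug/g_baseline, with that in vehicle.

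3. If there is a loss, titrate gabazine to match it and run those wells through your feature extraction. If they resemble the S0859 wells, receptor inhibition could explain the signature. Reversibility or a fall in cell pH would not rescue the label, since the drug may do both things at once.

4. Build an independent reference by deleting or knocking down the transporter. Measure recovery from an acid load, because resting pH may be unchanged, and verify that GABA-A conductance survives. Also treat knockout wells with S0859. A signature that still appears does not require the deleted isoform, although other family members might contribute.

Keep the transporter label only if a manipulation that preserves GABA-A conductance reproduces the signature. Until then, name the class after the compound and note that its mechanism is unresolved. For finding transport inhibitors, a more direct screen would measure pH recovery with GABA-A receptors blocked throughout, or in cells that lack them.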